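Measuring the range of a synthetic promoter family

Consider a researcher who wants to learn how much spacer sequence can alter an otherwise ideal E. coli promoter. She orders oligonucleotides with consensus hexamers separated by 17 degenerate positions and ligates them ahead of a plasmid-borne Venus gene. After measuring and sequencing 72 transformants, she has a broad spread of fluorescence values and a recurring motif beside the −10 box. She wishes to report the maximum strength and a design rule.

A quick report would call the brightest clone the maximum and the recurring motif an activator, and both claims could be wrong. Very strong promoters can prevent colony growth, sometimes eliminating most of a library. A motif may then be common because it weakens transcription enough for survival. Lowering translation need not help, as it leaves the transcription in place.

The essential check uses two control libraries. A suboptimal spacer length provides low activity, and omitting the boxes provides a promoterless baseline. All three libraries are assembled in replicate with equal DNA and the same competent cells. Survival is estimated as test colony yield divided by control colony yield.

Several dozen clones from each are then sequenced. Motif frequencies are compared with the promoterless baseline and with 1/4^k, the chance of k specified bases at a given position. A reproducible yield deficit or skewed composition suggests selection, making the observed maximum a lower bound. The motif's effect is tested by fixing it while randomizing the remaining spacer. Because the evidence rests on one experimental system, each new construct needs its own check.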